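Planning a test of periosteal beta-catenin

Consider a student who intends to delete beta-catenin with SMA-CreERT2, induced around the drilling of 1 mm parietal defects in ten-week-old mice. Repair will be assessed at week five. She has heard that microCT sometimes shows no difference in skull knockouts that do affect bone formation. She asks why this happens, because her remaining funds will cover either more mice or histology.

The cause is unsettled. This driver barely labels the dural surface, where roughly 60% of new bone forms, so halving the remainder would lower the total by only about 20%. Such dilution is one possibility, alongside noise and poor detection of thin bone. More mice might therefore suffice, whereas tracing by site works whichever explanation holds.

The miss is established only for PTH receptor deletion under PTH, but sharing that driver warrants the precaution. She should fund histology, trace outer, edge and dural new bone separately, and judge beta-catenin by genotype differences at the first two.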